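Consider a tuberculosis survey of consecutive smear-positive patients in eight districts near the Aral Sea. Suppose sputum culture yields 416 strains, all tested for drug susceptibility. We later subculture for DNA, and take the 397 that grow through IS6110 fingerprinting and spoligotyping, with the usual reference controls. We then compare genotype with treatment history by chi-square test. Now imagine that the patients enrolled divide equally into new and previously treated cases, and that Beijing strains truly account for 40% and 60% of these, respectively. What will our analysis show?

Let's first ask whether the strains we type still represent the survey. We lose 19 of 416, or 4.6%, at subculture. Those losses need not be random, since resistant strains from previously treated patients might regrow less well. So we should see how much damage 19 omissions could do.

Taking the cultured strains as evenly divided, we start with 208 per group, including about 83 Beijing strains among new cases and 125 among previously treated cases. If every failure were a Beijing strain from a treated patient, that group would fall to 106 of 189, or 56%, against 40%. If every failure were instead a non-Beijing strain from a new patient, we would have 44% against 60%. Even these extremes leave a gap of about 16 percentage points and a chi-square of about 10, well above the 3.84 threshold. Realistic losses would do much less.

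Could we misclassify enough strains to blur the difference? Beijing strains have a distinctive spoligotype, lacking spacers 1–34, and IS6110 gives us a second check. Occasional mixed infections might complicate a few assignments, but they are unlikely to remove a 20-point gap.

With roughly 198 patients per group, we expect about 79 Beijing strains among new cases and 119 among previously treated cases, against 99 each if there were no association. That gives a chi-square near 16 on one degree of freedom. Sampling will move the observed gap, with a standard error of about five points, but our power is roughly 98%.

Our analysis should therefore show Beijing strains making up about half the sample and being significantly more common in previously treated patients, at about 60% versus 40%. We expect an odds ratio near 2.25, with a 95% interval of roughly 1.5 to 3.4, and a p value around 0.0001. That establishes the association, though it does not show that the genotype causes treatment failure.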